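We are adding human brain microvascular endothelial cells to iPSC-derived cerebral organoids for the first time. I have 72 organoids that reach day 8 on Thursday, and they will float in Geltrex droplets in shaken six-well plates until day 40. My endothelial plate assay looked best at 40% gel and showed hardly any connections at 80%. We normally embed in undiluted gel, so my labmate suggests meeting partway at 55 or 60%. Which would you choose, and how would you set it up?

I would choose 80%, despite your plate assay.

The droplet only carries the cells for a while. As the gel degrades and the organoid grows, they arrive at the tissue surface, build networks there and extend inward. Denser gel postpones that arrival. An assay without an organoid cannot show any of this.

It also cannot show breakage. At 60% you can get more branched, connected networks, but the droplets break easily during collection and shaking. At 95%, vessels tend to be wide, sparse and discontinuous. Using 80% gives you networks in droplets you can handle.

1. On Thursday, suspend the cells at 10 million per mL in cold endothelial medium.
2. Combine 5 µL with 20 µL of Geltrex on ice for each organoid, giving 50,000 cells. Avoid doses of 500,000 or more, which deposit in layers. Seeding onto set gel gives less stable networks.
3. Embed on dimpled Parafilm, set for 30 minutes at 37°C, and rinse gently into anti-adherence-treated six-well plates.
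4. Feed with one part endothelial medium to seven parts organoid expansion medium, plus 50 ng/mL VEGF, and keep the plates still for three days.
5. Change to the equivalent maturation mixture and shake at about 85 rpm, adjusted for your shaker. Replace the medium every three to four days until day 40.

The evidence on concentration comes from one laboratory, without breakage rates, and gel lots vary. Put some organoids in 70% and 90% too, keeping 2,000 cells per µL of final mixture and identical handling. Count intact droplets, follow their area, measure CD31 coverage, junction density and free ends, and confirm ingrowth in sections. Go below 80% only if the organoid networks are inadequate and the softer droplets survive.

Even good networks will not establish perfusion or a tight barrier.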